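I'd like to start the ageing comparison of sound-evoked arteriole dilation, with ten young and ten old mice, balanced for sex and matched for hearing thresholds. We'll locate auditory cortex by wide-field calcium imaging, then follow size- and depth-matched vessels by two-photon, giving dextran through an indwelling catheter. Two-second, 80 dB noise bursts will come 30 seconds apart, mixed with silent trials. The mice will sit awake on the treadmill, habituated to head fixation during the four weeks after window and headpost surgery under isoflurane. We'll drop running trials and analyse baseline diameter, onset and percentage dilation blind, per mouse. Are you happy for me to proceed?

On imaging day, your mouse is picked up, fixed to a frame it already knows and given dextran through a line. That sequence avoids a common trap, the quick anaesthetic for an injection just before recording. Isoflurane dilates cerebral vessels and could linger differently in old animals, but your exposure is four weeks earlier. The same interval allows the acute inflammation from the window to settle and the animal to get used to restraint.

Then it sits beneath a microscope that makes some noise of its own. That background could mask a faint stimulus, but 80 dB bursts should stand well clear of it, and the silent trials share the same background. Age-related hearing loss would be the larger concern had you not matched thresholds. Matching doesn't guarantee identical cortical activity, so your result will concern sound-evoked dilation as a whole, including its neural drive, which is the comparison you've described.

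When the burst arrives, the mouse may startle or set off running, bringing a vascular response of its own. Dropping running trials removes the largest such contribution. Smaller arousal responses may remain, as in any awake recording, but following vessels in functionally mapped auditory cortex puts you where the sensory response is strongest. If young mice run more, they will contribute fewer trials, which mainly costs precision, since each animal counts once in the analysis.

The arteriole itself should begin widening within a second or so, peak over the next few seconds and relax. Thirty seconds ought to allow even a sluggish old vessel to recover from a two-second stimulus, and silent trials show how much it fluctuates unprompted. A vessel that starts wider can give a smaller percentage change, but you match size and depth and report baseline diameter, so that possibility is open to inspection. Blinding protects the judgement of onset, and ten per group is reasonable for a substantial age effect, with the sexes balanced.

Yes, I'm happy for you to proceed. The problems most likely to imitate ageing are already covered by your design.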